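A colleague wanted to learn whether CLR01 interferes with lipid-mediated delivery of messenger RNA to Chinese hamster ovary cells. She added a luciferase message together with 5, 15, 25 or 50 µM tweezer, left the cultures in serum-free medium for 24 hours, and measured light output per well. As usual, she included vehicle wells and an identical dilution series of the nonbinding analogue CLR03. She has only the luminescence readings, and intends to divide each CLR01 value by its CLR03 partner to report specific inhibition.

Establish how much CLR03 these cells tolerate before using it as a denominator. Removing the binding arms does not make a molecule harmless. In human fibroblasts kept without serum for a day, expect MTT viability to decline with CLR03 above roughly 16.7 µM, yet hold steady with CLR01 up to 50 µM. Support for that boundary is limited to one cell type, and the onset in hamster cells needs measuring.

Luciferase production requires healthy cells. If CLR01 leaves a fraction r of vehicle luminescence and CLR03 leaves a fraction v of the cells, her ratio will be about r/v. Should the control remove a quarter of the cells, a real 40% inhibition would read as 20%, because 0.60/0.75 is 0.80.

She should proceed in this order.

1. Titrate each compound with the original batches, seeding density, medium, delivery reagent and exposure time, placing several points between 15 and 50 µM. Count nuclei as well as reading MTT, which reports metabolism.
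2. Decide the pass mark beforehand, for example 90% of vehicle, and assign each compound its own upper limit.
3. Assess specificity only at equal concentrations within both limits. Her 5 and 15 µM pairs may qualify. If CLR03 passes everywhere and CLR01 does too, the whole original comparison stands.
4. Express CLR01 results beyond the control's limit relative to vehicle, with viability alongside. A lower CLR03 dose cannot stand in as their partner. If inhibition occurs only there, she should write that the cavity's role has not been tested.
5. Verify that the retained CLR03 wells resemble vehicle in cell count and luminescence. If both are down, she should reduce the dose. Dividing light by cell number is no remedy, since stressed survivors may translate less RNA.

Adding serum is not a safe shortcut, because it can also suppress CLR01's activity.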